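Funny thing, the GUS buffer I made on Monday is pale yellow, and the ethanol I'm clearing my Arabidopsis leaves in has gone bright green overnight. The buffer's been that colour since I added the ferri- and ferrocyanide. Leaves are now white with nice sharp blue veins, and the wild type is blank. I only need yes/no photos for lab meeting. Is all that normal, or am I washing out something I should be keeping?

Yes, that's all normal, and you aren't losing anything you need. The pale yellow is the ferricyanide, and the green is chlorophyll, which is exactly what the ethanol is meant to remove. The blue GUS product is insoluble and stays in the tissue. White leaves with sharp blue veins and a blank wild type are a clear yes, so go ahead and photograph them.

If the leaves are curled or brittle, give them a few minutes in 50% ethanol and then water. Lay them flat in water or 50% glycerol under a coverslip, and shoot against a white background with the wild type in the same frame. Afterwards they'll keep for months in a well-sealed tube of 70% ethanol, in case anyone wants a closer look.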